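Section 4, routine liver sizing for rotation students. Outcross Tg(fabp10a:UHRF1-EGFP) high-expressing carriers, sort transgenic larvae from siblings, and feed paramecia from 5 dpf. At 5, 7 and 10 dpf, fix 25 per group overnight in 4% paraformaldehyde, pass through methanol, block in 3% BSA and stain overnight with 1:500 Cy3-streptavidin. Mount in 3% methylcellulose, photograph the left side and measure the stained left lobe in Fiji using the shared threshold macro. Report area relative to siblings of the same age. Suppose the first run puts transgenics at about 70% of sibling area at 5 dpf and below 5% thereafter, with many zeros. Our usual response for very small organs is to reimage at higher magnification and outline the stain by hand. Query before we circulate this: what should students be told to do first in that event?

Going from 70% to below 5% is at least a fourteenfold fall in relative area, or roughly fiftyfold in volume if shape is preserved. Could the transgenic liver simply stop growing while the siblings pull ahead? Even if we assume sibling area doubles between 5 and 7 dpf, we would still get 35%. High UHRF1 could cause arrest and cell death, but we would need most of the organ to vanish in two days. That is possible, though it needs better evidence than a missing stain.

Would magnification supply it? If we take a typical lobe as 200 µm across, one with 5% of its area is still about 45 µm across, which should be visible if it is bright. Poor mounting would hardly give so many zeros, and a bad reagent or poor penetration in older larvae should affect siblings too.

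So we should ask what makes the liver bright. Streptavidin detects endogenous biotin, largely on metabolic carboxylases, so our area depends on hepatocyte metabolism as well as size. The collapse coincides with the switch from yolk to feeding, and sick or poorly differentiated hepatocytes might lose that signal. A liver that started at twice the threshold would need to dim by only a little over half to score zero. Hand outlining might rescue faint tissue, but it would still miss unstained tissue. EGFP is an uncertain referee, because methanol can quench it and fabp10a expression also depends on hepatocyte state.

We can be confident that these zeros would not establish liver loss, although stain failure remains only a suspicion. We should tell students to record them as "no detectable stain" and first section a few of those same larvae for H&E, alongside siblings, to see how much liver is actually there before reporting any sizes.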